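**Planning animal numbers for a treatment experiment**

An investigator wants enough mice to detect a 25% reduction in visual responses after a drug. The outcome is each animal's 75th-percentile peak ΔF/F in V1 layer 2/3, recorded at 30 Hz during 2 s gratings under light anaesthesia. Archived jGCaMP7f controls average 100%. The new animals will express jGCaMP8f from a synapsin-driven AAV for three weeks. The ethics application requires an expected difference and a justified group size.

A grating response arises when successive spikes produce overlapping fluorescence transients, which the microscope samples every 33 ms. Brief peaks fall between samples, and a faster, more linear indicator probably builds up less signal. Consequently, although all three jGCaMP8 variants exceed jGCaMP7f for single spikes, their grating peaks at 30 Hz are roughly 0.4 (8f), 0.85 (8m) and 1.9 (8s) times as large. The planning values must reflect this.

1. Fix the analysis. Subtract 0.7 times the neuropil, calculate (F − F0)/F0 against the mean of the preceding 0.7 s, and take each cell's preferred-stimulus peak. Use five trials and consistent cell inclusion.

2. Convert the control mean. Here, 100% × 0.4 gives about 40%. The drug effect sought, δ, is therefore about 10 percentage points, whereas the archive would suggest 25.

3. Select responsive cells by one-way ANOVA at P < 0.01 for an evoked increase. An inherited amplitude floor would remove small but real responses. If decay is also measured, require a trial-averaged peak four standard deviations above baseline. Expected responsive fractions must also be specific to the indicator.

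4. Obtain the between-animal standard deviation, σ, and normal limits from healthy jGCaMP8f pilot mice. The ratio is thinly supported and says nothing about spread, so use the pilot to check the mean too.

5. During the pilot, record a narrow field at about 120 Hz and compare its peaks with those from every fourth frame. Process blanks likewise, since noise raises maxima. Faster scanning may not recover the whole difference.

6. Calculate n ≈ 16σ²/δ² per group for 80% power at a two-sided 5% level, adding a little for small groups. For a given σ, using 25 points instead of 10 understates n about sixfold.

Remeasure the ratio for other frame rates, stimuli, cell types, expression methods, awake animals or time-averaged outcomes.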